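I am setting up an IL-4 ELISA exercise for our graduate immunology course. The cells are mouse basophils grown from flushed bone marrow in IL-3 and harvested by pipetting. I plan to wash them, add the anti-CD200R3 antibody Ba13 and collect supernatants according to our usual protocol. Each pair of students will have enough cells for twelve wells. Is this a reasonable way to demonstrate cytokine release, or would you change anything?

Yes, go ahead with Ba13. The concern with this antibody arises in unsorted, enzyme-digested mouse lung, where 1 µg/mL may produce no IL-4, oncostatin M or LIF response despite Cd200r3 expression. For that material, one would choose anti-FcεRIα (MAR-1) at 1 µg/mL, which needs no priming, and collect at 3 hours to limit background and catch the brief LIF response. Even for lung, reports are inconsistent, so anyone using it should compare the antibodies themselves.

Your cells come from marrow culture and never undergo tissue digestion. Ba13 is an established stimulus for such basophils, so there is no reason to replace it.

Wash and count the cells, then plate equal numbers. Have each pair set up four wells with Ba13, four with its matched isotype and four with medium alone. Keep your usual dose and incubation time, and hold any IL-3 constant across wells. Spin the plate, assay the supernatants against a standard curve, and read IL-4 above isotype as activation. Rehearse once before class, as you would for any practical.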